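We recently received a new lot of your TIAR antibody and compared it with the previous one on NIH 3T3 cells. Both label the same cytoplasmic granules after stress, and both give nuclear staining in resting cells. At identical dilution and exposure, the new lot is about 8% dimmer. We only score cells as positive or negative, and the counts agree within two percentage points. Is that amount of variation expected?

Yes, a difference of about 8% is within the variation you would normally expect between antibody lots, and it is no reason for concern. Two coverslips stained with the same lot can easily differ by that much because of small changes in pipetting, fixation, washing or illumination.

The more informative results are the ones that agree. TIAR is mainly nuclear in resting cells and accumulates in cytoplasmic granules after stress, so both lots show the expected pattern. Counts within two percentage points are also about as close as repeat scoring of one sample would be. For example, with 300 cells counted and half of them positive, sampling error alone is roughly three percentage points.

You can use the new lot at your current dilution, with no further validation for this assay. Record the lot number and the date you switched, and keep to one lot within each experiment so that treated samples and their controls remain directly comparable. If you have some of the old lot left, save a small aliquot, stored as the datasheet recommends, as a reference for the next changeover.

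The difference would only need attention if you began measuring fluorescence intensity or using a fixed brightness threshold to detect faint granules. In that case, normalise to controls stained in the same run and recheck the threshold when you change lots. For positive or negative scoring, your existing and new results can be compared as they are.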